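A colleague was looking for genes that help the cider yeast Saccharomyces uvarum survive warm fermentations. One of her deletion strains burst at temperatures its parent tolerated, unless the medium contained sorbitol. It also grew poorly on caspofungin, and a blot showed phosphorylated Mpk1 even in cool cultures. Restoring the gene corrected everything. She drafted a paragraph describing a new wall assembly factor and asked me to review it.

Most people would reach for complementation first, as she did, but it only identifies the responsible gene. Trapped glycerol can produce all her observations by raising turgor against a reinforced wall. Sorbitol offsets the pressure, warmth adds stress, and caspofungin blocks the reinforcement.

I recommended three experiments. First, she should suspend washed log-phase cells in water at an A600 near 0.7, add Zymolyase 20T to 150 µg/ml, and track the fraction of starting absorbance, including the parent and enzyme-free controls. Second, she should measure intracellular glycerol per unit of culture density in unstressed cells, using the export mutant fps1Δ as a positive control. Third, she should block glycerol synthesis by deleting both GPD1 and GPD2, since one deletion may not suffice, and retest all three phenotypes.

Fast digestion, normal glycerol and no rescue would support her draft. Slow digestion, high glycerol and rescue would indicate glycerol homeostasis. The tests must agree, because remodeling can make defective walls resist digestion. This reasoning comes from one S. cerevisiae background, so she should verify the controls in her species. For now, she can claim constitutive wall stress.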